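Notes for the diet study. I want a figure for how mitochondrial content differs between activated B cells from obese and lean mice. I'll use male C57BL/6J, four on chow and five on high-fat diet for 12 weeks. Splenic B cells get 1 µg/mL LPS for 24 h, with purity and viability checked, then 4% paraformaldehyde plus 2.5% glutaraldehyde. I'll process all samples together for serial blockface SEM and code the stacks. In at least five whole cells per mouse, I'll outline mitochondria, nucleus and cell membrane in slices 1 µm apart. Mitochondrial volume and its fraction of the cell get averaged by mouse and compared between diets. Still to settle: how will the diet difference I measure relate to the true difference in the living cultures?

The 1 µm spacing is wider than a typical mitochondrion, roughly 0.3 to 0.5 µm across, so some will fall between traced slices. With a random starting slice, however, summed area times spacing still estimates total volume without systematic bias. Roughly seven to ten slices per cell will add noise in both groups. Fixation and embedding will shrink absolute volumes, but with everything processed together, that should largely cancel in the ratio between diets.

Could larger cells in one group pass for mitochondrial enrichment? That would mislead only if I reported volume alone, and I have each cell's volume fraction too. More volume at the same fraction means proportionally bigger cells, while a higher fraction means enrichment.

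The measured relative difference should therefore be a fair estimate of the one in the living cultures, with absolute volumes somewhat low. Precision is limited by four versus five mice and few cells each, so a small difference could be missed. The figure will show volume and fraction, one point per mouse, with confidence intervals for the diet differences.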